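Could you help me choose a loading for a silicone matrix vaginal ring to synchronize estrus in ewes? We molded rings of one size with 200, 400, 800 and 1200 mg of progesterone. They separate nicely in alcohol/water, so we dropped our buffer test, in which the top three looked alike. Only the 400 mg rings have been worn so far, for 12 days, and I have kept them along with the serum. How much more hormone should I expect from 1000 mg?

The three matching buffer curves are your most useful clue. Progesterone dissolves poorly and may saturate the scant vaginal fluid despite continuous absorption. Extra loading would then add almost nothing, whatever alcohol/water shows.

Extract your stored rings and subtract the residue from the loading. If they kept most of their hormone and released far less than in alcohol/water, provisionally expect the same delivered mass from 1000 mg. Confirm with worn 1200 mg rings, since a closed flask can saturate when a ewe does not. The supporting evidence is limited and comes from women, so sheep need their own threshold.

Next, obtain worn rings at the other loadings. Fit each sink curve as a burst plus two exponential pools. Hold the amounts fixed, divide both rates by (1 + γ), and solve for the γ that matches mean release at day 12. Do this separately for every loading, because a shared factor would erase the plateau. Interpolate γ for 1000 mg and apply it to that ring's sink curve. Keep alcohol/water for batch control.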